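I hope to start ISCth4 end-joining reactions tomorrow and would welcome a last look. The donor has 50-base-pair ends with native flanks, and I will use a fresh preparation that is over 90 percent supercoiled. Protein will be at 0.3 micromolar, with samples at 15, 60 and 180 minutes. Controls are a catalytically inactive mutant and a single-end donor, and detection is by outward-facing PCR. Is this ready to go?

Your controls guard well against a false band, but none would explain a missing one, because all the DNA is in the same topological state. What counts as a good substrate depends on the step being measured. An enzyme can thrive on a form of DNA at one point in its pathway and do almost nothing with it at another.

In your case, the carefully preserved supercoiling is likely to work against you. I would expect the active protein to look like the inactive mutant at all three times, which could send you back to repurify a perfectly good enzyme.

With ISCth4, supercoiled DNA is the better integration target, but Figure-eight junctions are detected only from linearized donor. Perhaps supercoils make it harder to bend an end into the active site. That idea is untested, and the observation rests on one construct, so it is worth keeping both forms in your experiment.

Today, cut the donor at one backbone site, leaving both ends and flanks untouched, and confirm complete digestion on a gel. Do the same for the single-end donor. Tomorrow, run the time course and both controls on linear DNA, with an equal amount of supercoiled donor as a comparison. Linearize those comparison samples after stopping them, to limit amplification bias. For the main reactions, the cut must come before the transposase, since a later digest cannot recover junctions that never formed.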